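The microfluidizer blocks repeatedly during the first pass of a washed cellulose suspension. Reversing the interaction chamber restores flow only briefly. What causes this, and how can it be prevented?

The likeliest cause is oversized fibres or flocs bridging the chamber's narrow channel. Reversing clears the plug, but the same feed rebuilds it. Dilute to about 0.5 wt%, disperse with a rotor-stator for 5 to 10 minutes and sieve through mesh finer than the channel. Run two or three passes through a 400 or 200 µm chamber alone before fitting the 100 µm one, and keep the reservoir stirred so that settled solids don't enter as a slug.

If it still blocks, check these in order:

- The fibres may be insufficiently broken down. If a light microscope shows many long, intact ones, extend the hydrolysis or refine them first.
- The suspension may be flocculating, which shows as loose clumps. Wash to below about 50 µS/cm and, for carboxylated or phosphorylated cellulose, adjust to pH 8 to 10 to increase repulsion.
- Drying may have formed hard lumps. Soak overnight before mixing, or use never-dried material.
- Debris may remain in the chamber. If water alone flows slowly, depressurise, remove the chamber, sonicate it in a bath and backflush.

For a small batch, probe sonication is a useful fallback. Flush the machine with water straight after every run, because dried cellulose seeds the next blockage.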